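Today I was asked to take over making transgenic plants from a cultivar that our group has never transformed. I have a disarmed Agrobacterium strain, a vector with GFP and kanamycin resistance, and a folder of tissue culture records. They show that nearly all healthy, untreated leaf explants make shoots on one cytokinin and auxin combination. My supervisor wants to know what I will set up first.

Shoot counts from untransformed tissue can greatly overstate what infected cells will do under selection. I will therefore choose the medium again, using inoculated explants on kanamycin. Related auxins are not interchangeable, so adding more of ours may achieve nothing. I will cross BA levels with both IAA and IBA at 0.1–0.5 mg/L in 0.1 steps, alongside our current recipe. Each explant stays on its combination from preculture through shoot formation. I will allow about 150 per treatment to catch a 2% response, and rank by independent GFP-positive shoots per explant inoculated.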